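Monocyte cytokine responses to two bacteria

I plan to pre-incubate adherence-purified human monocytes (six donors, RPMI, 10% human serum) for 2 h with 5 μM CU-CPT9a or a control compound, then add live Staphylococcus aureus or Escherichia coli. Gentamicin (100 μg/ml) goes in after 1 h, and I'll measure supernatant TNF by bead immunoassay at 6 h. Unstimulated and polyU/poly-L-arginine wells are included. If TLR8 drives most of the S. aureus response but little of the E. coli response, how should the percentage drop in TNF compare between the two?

The percentage drop in TNF should be much larger for S. aureus. If TLR8 drives most of that response, TNF should fall by more than half relative to the control compound, while the E. coli response should fall only slightly, if at all.

CU-CPT9a holds the TLR8 dimer in its resting state, preventing activation by the RNA fragments released as bacteria are digested in phagosomes. Some S. aureus-induced TNF should remain because TLR2 still detects its lipoproteins. E. coli supplies abundant lipopolysaccharide, which triggers strong TNF production through TLR4, helped by the LPS-binding protein in your serum, so losing TLR8 makes little difference.

Could 5 μM lower TNF simply by harming the monocytes or blocking other receptors? That is unlikely with a selective TLR8 antagonist over just eight hours. Cell death or general suppression of signalling would also reduce the E. coli response, so a preserved response in the same donors' cells would itself argue against both. The polyU/poly-L-arginine response should be nearly abolished, confirming that TLR8 was blocked.

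For each donor and bacterium, subtract the unstimulated background and calculate the drop as 100 × (1 − TNF with inhibitor / TNF with control compound). Compare these as paired values across the six donors. Absolute TNF may vary several-fold between people, but the larger drop with S. aureus should be consistent.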